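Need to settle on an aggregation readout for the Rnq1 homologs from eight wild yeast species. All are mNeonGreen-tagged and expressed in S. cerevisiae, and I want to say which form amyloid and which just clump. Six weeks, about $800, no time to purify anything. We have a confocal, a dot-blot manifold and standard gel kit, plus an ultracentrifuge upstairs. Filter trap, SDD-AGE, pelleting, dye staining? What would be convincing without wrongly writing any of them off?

I'd use SDD-AGE as the main readout, backed by confocal imaging. It separates SDS-resistant polymers from clumps that dissolve, needs no purification, and should fit your budget. The main expense is an anti-mNeonGreen antibody, since anti-GFP won't recognise the tag.

Express each homolog in both [PIN+] and rnq1 deletion backgrounds, because resident Rnq1 aggregates can seed or simply recruit it. Include S. cerevisiae Rnq1 in [PIN+] cells as the positive control and mNeonGreen alone as the negative. Image and harvest three transformants at 24 and 72 hours, so slow converters get a chance.

Bead-beat with protease inhibitors and clear at only 500 g for two minutes, as hard spins lose large aggregates. Incubate about 50 µg of protein in 2% SDS for ten minutes at room temperature, alongside a boiled aliquot. Run on 1.5% agarose in TAE with 0.1% SDS at about 3 V/cm, then capillary-transfer to nitrocellulose overnight, including the wells.

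A reproducible smear in either lane is a positive. Don't require collapse on boiling, because a divergent homolog's amyloid may partly survive it, or enter the gel only afterwards, probably as very large assemblies break up. It's uncertain whether any Rnq1 homologs do this, so check that your positive control collapsed and follow up such cases with staining.

Before calling anything negative, confirm full-length expression by western, check the debris pellet, and repeat with 2% sarkosyl, which spares some SDS-sensitive polymers. A filter trap on 0.2 µm cellulose acetate is useful here, as it catches resistant material too large to enter the gel.

I'd skip ultracentrifugation, since amyloid and clumps both pellet. Thioflavin T can support the positives, but staining in yeast is temperamental and its emission overlaps with mNeonGreen, so use versions without the fluorescent tag.

Allow two weeks for strains and controls, two for screening and two for ambiguous cases. Report each homolog as amyloid-like, detergent-sensitive aggregate, soluble or inconclusive under these conditions, since failing in S. cerevisiae doesn't rule out amyloid in its native host.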